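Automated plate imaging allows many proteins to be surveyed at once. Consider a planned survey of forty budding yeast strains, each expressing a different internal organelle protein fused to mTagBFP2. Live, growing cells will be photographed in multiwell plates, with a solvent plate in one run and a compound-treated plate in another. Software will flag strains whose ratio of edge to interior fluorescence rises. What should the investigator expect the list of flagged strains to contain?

The list may contain proteins that the compound never moved. Many mTagBFP2 organelle fusions can show a plasma membrane ring in live budding yeast, and a given construct may show it in one experiment but not the next. If rings occur during the treated run, the software will record them as responses. Agreement among unrelated strains gives little reassurance, because they share a tag and a channel. The tag is the probable source, although blue background has not been excluded.

Each plate should therefore carry treated and untreated wells, including wells of the untagged parent. In a run where rings appear, the parent is examined with the same medium, treatment and blue-channel settings. A matching ring there is classed as background.

Remaining candidates are rebuilt with GFP, retaining the promoter, linker, terminus and copy number. Both versions are imaged together, with and without compound, on several separate days, and the fraction of ringed cells is scored for each day. Rings restricted to mTagBFP2 are reported as probable tag artifacts. A protein stays on the list only when treatment reproducibly brings its GFP fusion to the surface as well.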